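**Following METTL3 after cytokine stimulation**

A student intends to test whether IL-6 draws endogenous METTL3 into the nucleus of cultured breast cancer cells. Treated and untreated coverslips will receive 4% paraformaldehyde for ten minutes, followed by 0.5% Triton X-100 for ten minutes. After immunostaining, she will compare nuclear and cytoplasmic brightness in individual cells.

Showing movement into the nucleus requires seeing the pool from which the protein comes. Abcam ab195352 barely stains cytoplasmic METTL3 under these conditions, so untreated cells already look almost wholly nuclear and the shift is obscured. Its success in knockdown validation, and in detecting both pools on blots, offers no protection against this error.

Stain both sets of coverslips with Proteintech 15073-1-AP diluted 1:100. Verify the change on western blots of nuclear and cytoplasmic fractions, adding anti-Myc staining of Myc-tagged METTL3 when a construct is available. Report the ratios obtained with 15073-1-AP.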